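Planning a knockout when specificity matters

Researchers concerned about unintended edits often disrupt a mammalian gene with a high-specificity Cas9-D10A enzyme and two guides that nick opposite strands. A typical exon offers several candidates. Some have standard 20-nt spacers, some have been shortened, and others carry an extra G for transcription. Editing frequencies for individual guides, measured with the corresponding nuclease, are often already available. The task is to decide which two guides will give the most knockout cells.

Make the decision by screening pairs with the nickase you will actually use. Neither weak nuclease activity nor spacer length is sufficient reason to reject a guide. A nuclease must cut with both its HNH and RuvC domains, while D10A needs only HNH, and one guide may benefit from a strong partner. Whatever the mechanism, combining only the nuclease winners can miss the most effective pair.

Enumerate the opposite-strand, PAM-out combinations separated by no more than roughly 100 bp, keeping extended and truncated spacers. Test them in three independent transfections with equal total DNA, including non-targeting and single-guide controls. Subtract background from the knockout fraction at about ten days, then divide by the transfected fraction at about three days. Eliminate a guide only if every pair containing it is clearly inferior. Confirm the leading pairs by repetition and amplicon sequencing.

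This advice rests on plasmid experiments at a handful of targets. It does not predict how much a given guide will improve, or promise that two inactive guides will succeed together.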